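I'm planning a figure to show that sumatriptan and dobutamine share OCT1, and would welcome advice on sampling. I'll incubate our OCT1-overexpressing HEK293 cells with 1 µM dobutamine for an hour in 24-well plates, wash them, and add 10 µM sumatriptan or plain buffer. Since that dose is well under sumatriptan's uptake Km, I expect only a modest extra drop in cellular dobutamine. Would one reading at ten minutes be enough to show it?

Expect the opposite result. Under these conditions, sumatriptan leaves about twice as much dobutamine in the cells from two to ten minutes, despite the low dose. It probably inhibits export through OCT1. Looking for an extra drop would therefore make a real substrate appear negative.

After two washes with 37 °C buffer, collect wells at zero, 30 seconds, and 2, 5 and 10 minutes. The first two samples check loading and early loss. Plot the sumatriptan-to-buffer ratio at each time.

Before attributing retention to OCT1, load empty-vector cells to a similar dobutamine level. Assay cells and buffer from both lines at 0 and 2 minutes, with and without sumatriptan. Slowing restricted to OCT1 cells shows that the transporter is needed, although it might only be letting sumatriptan in. Slowing in both points elsewhere.

Uptake competition won't rescue the figure, because sumatriptan leaves dobutamine uptake intact and raises it at higher doses. Show that they share OCT1 by measuring each drug's direct uptake against empty-vector cells, and present the washout as slowed efflux.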